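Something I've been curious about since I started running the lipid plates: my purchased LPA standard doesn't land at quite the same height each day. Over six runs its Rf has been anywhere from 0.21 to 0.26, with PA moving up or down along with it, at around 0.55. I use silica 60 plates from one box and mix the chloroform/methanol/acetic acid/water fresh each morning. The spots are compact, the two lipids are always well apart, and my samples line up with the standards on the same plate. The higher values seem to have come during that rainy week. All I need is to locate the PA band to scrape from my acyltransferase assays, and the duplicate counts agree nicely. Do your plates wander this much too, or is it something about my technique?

That much wander is normal for silica plates, and nothing you describe suggests a problem with your technique. Compact spots, good separation, samples matching their standards and agreeing duplicates are what matter.

The rainy week is a plausible explanation. Silica takes up water from the air and holds lipids less strongly, so both spots run a little higher. Small differences in temperature and tank saturation contribute too.

Carry on as you are, locating the PA band from the standard on each plate rather than from a fixed Rf.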